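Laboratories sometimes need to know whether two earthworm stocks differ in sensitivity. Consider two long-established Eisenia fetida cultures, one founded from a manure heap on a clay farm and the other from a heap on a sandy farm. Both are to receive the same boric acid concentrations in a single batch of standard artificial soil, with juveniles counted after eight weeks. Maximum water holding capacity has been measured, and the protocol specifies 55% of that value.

The substrate in the vessels determines how moisture should be set. Where natural soils are compared, equal percentages can conceal very different suctions, and each soil should instead be brought to about −40 hPa. These two stocks share one artificial substrate, whatever ground their founders came from, so the conventional 40–60% applies. Multiply the capacity, in grams of water per gram of dry soil, by 0.55 and by the dry mass. Subtract the water already present and that in the dosing solution, add the remainder, and run the test normally.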